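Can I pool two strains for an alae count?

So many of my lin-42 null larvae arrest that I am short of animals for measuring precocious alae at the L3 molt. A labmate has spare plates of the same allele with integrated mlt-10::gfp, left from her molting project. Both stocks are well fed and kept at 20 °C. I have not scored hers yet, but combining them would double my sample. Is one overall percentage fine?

Keep them separate. Integrated mlt-10::gfp can reduce early alae from nearly all lin-42 nulls to a minority, so a pooled percentage would largely reflect your mix of strains. Grow more unmarked animals for your estimate.

The effect is documented for just one allele. To check yours, examine about 20 stage-matched worms from each stock by DIC, and compare both any alae and complete alae using Fisher's exact test. That detects gross suppression but cannot prove equivalence. Avoid borrowing an scm::gfp stock as well, since that marker can remove early alae almost entirely.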